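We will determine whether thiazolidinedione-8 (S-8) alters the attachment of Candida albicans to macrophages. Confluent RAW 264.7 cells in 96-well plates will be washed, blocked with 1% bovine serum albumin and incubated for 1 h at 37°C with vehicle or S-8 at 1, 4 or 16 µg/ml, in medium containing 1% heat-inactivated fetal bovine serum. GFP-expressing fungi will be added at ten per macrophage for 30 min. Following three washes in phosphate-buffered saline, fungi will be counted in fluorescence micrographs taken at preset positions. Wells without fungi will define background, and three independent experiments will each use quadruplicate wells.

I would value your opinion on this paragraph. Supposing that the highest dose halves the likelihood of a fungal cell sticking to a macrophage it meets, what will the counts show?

In this assay, fungi settle onto a continuous sheet of macrophages, some stick, and the washes remove the rest. The count per field is therefore approximately the number that reach the monolayer multiplied by the probability that they hold on. Every well receives the same inoculum and settling time, so the first term should be the same across treatments. Confluence and albumin blocking leave little bare plastic to bind, preset positions prevent biased field selection, and the wells without fungi account for autofluorescence.

The point I considered most closely is that RAW 264.7 cells will engulf some fungi during 30 min at 37°C, and GFP will be visible in both surface-bound and recently ingested cells. This would distort the comparison if ingested fungi disappeared from the count, or reached the interior without first attaching. Neither is a real concern here. Attachment precedes uptake, and half an hour is too short for much killing or loss of signal, so an engulfed fungus still records a successful attachment. The same short interval leaves little time for fungal division or for long hyphae that would complicate counting. Because yeast are nonmotile and are still settling during much of the incubation, there is also limited opportunity for repeated encounters to make up for a lower chance of sticking.

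Under your supposition, wells given 16 µg/ml S-8 should show roughly half as many fungi per field as vehicle wells after background subtraction. For example, a vehicle count of 200 would fall to about 100. If the effect is graded, counts at 1 and 4 µg/ml should lie between those values, although the lowest dose may be indistinguishable from vehicle. With the quadruplicates averaged and the three experiments treated as the independent replicates, the design is well suited to showing a reduction of this size.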